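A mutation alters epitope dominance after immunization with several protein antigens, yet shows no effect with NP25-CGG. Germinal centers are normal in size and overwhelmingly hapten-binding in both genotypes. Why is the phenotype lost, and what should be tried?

Most likely, NP25-CGG removes the competition your mutation affects. Dense NP gives hapten-specific B cells such an avidity advantage that they dominate in both genotypes, and heavy conjugation may also mask carrier epitopes. Normal GC size fits a change in which clones win.

Try a lower density series, roughly NP2, NP5 and NP15, alongside NP25 and unconjugated CGG, keeping protein dose and adjuvant constant. The density where dominance switches may vary by carrier, so pilot in wild types and pick one conjugate on each side, with both populations measurable. Compare the ratio of NP-binding to CGG-binding GC cells between genotypes around days 7 and 14, plus serum titers to each. A genotype difference that emerges as the response becomes mixed would support this explanation, especially if the mutation favors NP with one conjugate and CGG with the other. Favoring the same specificity with both suggests a repertoire or antigen-specific effect.

If no difference appears, lightly and heavily haptenate a protein that already shows the phenotype, which separates hapten density from a carrier effect. Detect NP on an unrelated protein so that carrier binders aren't miscounted.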